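One measured quantity cannot distinguish two things that give the same value of it. In X-ray absorption spectra of two-iron enzymes, a strong feature called the pre-edge is often credited to an open core with an oxygen bound to just one iron. Calculations show that a lopsided closed core can give an equal area, so chemists also need evidence such as the distance between the irons. Without a second property, the expected answer wins by default.

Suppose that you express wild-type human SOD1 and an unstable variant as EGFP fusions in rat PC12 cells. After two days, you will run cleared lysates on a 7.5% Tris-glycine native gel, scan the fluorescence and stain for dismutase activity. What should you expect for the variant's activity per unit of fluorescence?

Here migration distance is the lone quantity, and the fusion is the expected answer. Its rival is the rat's own SOD1. Unlike alternative structures, both enzymes are present together, so they must be physically separated.

On these gels, mouse SOD1 runs too close to SOD1-EGFP for accurate densitometry, whereas SOD1-tdTomato separates well enough. Suspect the same in rat cells until you have checked. If there is overlap, expect the scarce variant to look healthier than it is, because the borrowed activity is divided by little fluorescence.

1. Make tdTomato fusions for activity gels, keeping EGFP for imaging and denaturing immunoblots.
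2. Include untransfected cells and an inactive fusion, such as G85R.
3. Align the scan with the stain. Neither control should show clearing at the fusion positions.
4. If either does, adjust the gel percentage or run length before quantifying.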